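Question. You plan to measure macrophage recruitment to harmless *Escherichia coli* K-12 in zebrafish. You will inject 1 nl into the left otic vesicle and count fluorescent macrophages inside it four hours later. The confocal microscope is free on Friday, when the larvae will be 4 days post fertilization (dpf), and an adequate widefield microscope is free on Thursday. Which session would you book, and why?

Model answer. The assay scores a cell as recruited only after it crosses a wall. Any such count reflects ease of entry as well as attraction, and entry can change as an animal develops.

Here, choosing a microscope also chooses an age. With *Mycobacterium marinum*, macrophages can be counted inside the vesicle at 3 dpf, but at 4 dpf they enter less readily and gather around it. The cause is unknown, so for *E. coli* this is only a suspicion. Still, Friday's count could make a strong response look weak.

I would book Thursday and inject at 3 dpf. Because the microbe differs, I would film a few larvae from one to five hours after injection to see where cells collect. If they gather outside, I would count the surrounding tissue too, subtracting counts from the same region in mock-injected larvae.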